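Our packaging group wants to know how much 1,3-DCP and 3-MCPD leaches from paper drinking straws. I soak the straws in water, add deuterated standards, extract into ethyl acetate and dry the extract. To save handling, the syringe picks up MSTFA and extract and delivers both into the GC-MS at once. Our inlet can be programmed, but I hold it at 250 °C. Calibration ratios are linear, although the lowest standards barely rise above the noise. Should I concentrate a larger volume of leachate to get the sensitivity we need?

Change the inlet temperature first. Your liner is also your reaction vessel, and MSTFA boils near 130 °C. At 250 °C the reagent is probably swept away before silylation finishes. Your ratios look fine because the deuterated standards suffer the same loss.

1. Make a fully derivatized reference. Heat equal volumes of standard and MSTFA at 70 °C for 60 minutes, leaving the septum unpierced so that the derivatives cannot escape.

2. Fit a deactivated retention gap and use propylene carbonate as a keeper. Set helium to 1.5 mL/min and the oven to 60 °C. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard.

3. Try a constant 100 °C inlet with 60 seconds splitless. Then run about four replicates at settings on either side, including your present one. Too little heat gives poor reaction, incomplete transfer and scatter.

4. Calculate apparent yield from raw areas: (co-injection area ÷ amount injected) ÷ (reference area ÷ amount injected). Remember that MSTFA diluted the reference twofold. Even the best constant setting may give under half.

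5. Now start the inlet at 60 °C and ramp at 2 °C/s to 250 °C, with 120 seconds splitless. This allows time for reaction before the heat drives transfer. Roughly half for 3-MCPD, and more for 1,3-DCP, is a reasonable hope.

6. Choose the setting that gives the limiting analyte the best yield and precision.

7. Keep adding the labeled standards before extraction, and calibrate with the chosen injection. Check leachate spiked at the reporting limit, and run blanks after high standards.

The mechanism is inferred and experience across laboratories is mixed, so let your own scan decide. If you need complete conversion, derivatize in vials at about 70 °C for at least 45 minutes and keep the hot inlet.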